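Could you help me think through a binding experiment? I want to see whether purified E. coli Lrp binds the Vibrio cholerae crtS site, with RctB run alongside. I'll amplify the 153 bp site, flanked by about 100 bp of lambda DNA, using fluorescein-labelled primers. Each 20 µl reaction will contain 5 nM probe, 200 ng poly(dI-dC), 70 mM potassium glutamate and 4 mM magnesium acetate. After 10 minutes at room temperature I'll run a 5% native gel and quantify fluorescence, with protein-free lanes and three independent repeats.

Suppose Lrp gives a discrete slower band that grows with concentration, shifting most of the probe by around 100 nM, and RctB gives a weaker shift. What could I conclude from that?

The main thing to weigh is that a shift reports binding anywhere on the probe, and yours carries lambda DNA and fluorescein as well as crtS. Lrp does have appreciable affinity for general DNA, so this deserves some arithmetic. You have roughly 15 to 25 ng of probe per reaction, depending on whether the 100 bp is in total or per side, against 200 ng of poly(dI-dC). That is about a tenfold excess of competitor, so an indiscriminate protein would mostly be occupied elsewhere. Shifting most of the probe at 100 nM, in a discrete band, suggests a real preference for something on it. General sticking would more often give a smear, a ladder or material in the wells. A fortuitous site in the short flanks is possible but less likely, and binding to fluorescein strong enough to produce this pattern is very unlikely.

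The other risk is reading too much into the weaker RctB shift. Band intensity depends on the active fraction of each preparation and on whether complexes survive the gel, and your PCR product is linear and unmethylated, unlike the site in the cell. These could easily alter the comparison severalfold, though they would not undermine the Lrp shift.

You could conclude that purified E. coli Lrp binds the crtS-containing fragment directly, without needing RctB, and most likely through crtS itself. Half-maximal binding would probably lie in the tens of nanomolar, as an apparent value under these competitor conditions. RctB also binds, giving less stable or less abundant complex in this assay. To state formally that binding is crtS-specific, add a similar-length lambda-only probe, which I would expect to shift much less. Separate lanes won't tell you whether the two proteins cooperate or whether Lrp acts at crtS in cells.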